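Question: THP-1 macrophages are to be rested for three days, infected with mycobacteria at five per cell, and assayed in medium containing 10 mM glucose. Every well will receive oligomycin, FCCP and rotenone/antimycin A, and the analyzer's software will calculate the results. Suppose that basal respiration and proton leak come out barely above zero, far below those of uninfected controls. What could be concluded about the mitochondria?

Model answer: Neither number is a direct observation. Each is an early reading minus a background obtained at the end, on the assumption that the background held steady. If the steps between them raise it, the difference shrinks even though the process of interest is unchanged.

The software takes its background after FCCP and rotenone/antimycin A, a sequence that can increase oxygen use in heavily infected macrophages. An oxidative burst is the probable explanation. The final rate can even overtake baseline and turn both parameters negative, so small positive values may carry the same bias. ATP-linked respiration, the difference between the two, would really be near zero because the background cancels, but these data would not establish that leak, and hence total mitochondrial respiration, had nearly stopped.

To measure the real decline, the non-mitochondrial rate has to come from matched FCCP-free wells. Inspect the raw traces, then repeat with six or more additional wells per condition on the same plate, injecting vehicle in place of FCCP. Average their lowest normalized rates after rotenone/antimycin A, keeping infected and control values separate. Deduct this from the last baseline and the oligomycin minimum, and confirm that the resulting leak lies between zero and basal respiration.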